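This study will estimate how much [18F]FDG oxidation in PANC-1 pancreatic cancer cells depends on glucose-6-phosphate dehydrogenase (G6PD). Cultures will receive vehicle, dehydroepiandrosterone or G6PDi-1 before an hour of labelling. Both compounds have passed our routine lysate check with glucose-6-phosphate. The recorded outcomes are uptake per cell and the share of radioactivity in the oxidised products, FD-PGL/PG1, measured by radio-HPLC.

The primary comparison will be intact control cells against separate, immunoblot-confirmed knockdowns of G6PD and hexose-6-phosphate dehydrogenase (H6PD). Attribution requires FD-PGL/PG1 to decrease. We provisionally expect a large decrease without G6PD and little change without H6PD.

Drug arms will not determine attribution, because both compounds can elevate FD-PGL/PG1 and uptake despite blocking glucose-6-phosphate oxidation. The routine check thus leaves even the sign of their effect unknown, and will be repeated on FDG-6-phosphate with and without each compound. As published findings are inconsistent, the analyst must verify each direction in PANC-1.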